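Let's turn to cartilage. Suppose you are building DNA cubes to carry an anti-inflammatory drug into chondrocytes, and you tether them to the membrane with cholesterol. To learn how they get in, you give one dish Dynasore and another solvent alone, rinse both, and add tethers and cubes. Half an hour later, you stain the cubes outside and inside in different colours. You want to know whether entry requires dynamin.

Most of you are picturing a queue outside a locked door. That picture assumes the treated cell catches cubes as well as ever. Yet an inhibitor given beforehand can reduce the catch, even with a tether that should need no endocytic machinery. So plan on both colours dimming, and don't credit dynamin with the whole internal loss.

Here is what you do. Remove background, take the signal per cell, and express each colour as a fraction of the solvent dish. Imagine the inside falls to a half. If the outside also halves, poor attachment might be the entire story. If the outside barely slips, entry is probably impaired.

Twice the binding doesn't mean twice the uptake, however. Give control cells a range of cube doses in the same buffer, and ask whether treated cells contain less than controls carrying the same surface load. Then confirm with a different tether.

We know this effect from very limited work in another cell type, and we don't know its cause. Measure binding at 4 °C to see whether your chondrocytes share it.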